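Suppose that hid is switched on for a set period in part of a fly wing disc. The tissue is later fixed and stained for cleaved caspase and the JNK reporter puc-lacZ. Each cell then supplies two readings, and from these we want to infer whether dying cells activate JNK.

Staining records the reporter made, minus the reporter lost, by fixation. Caspase staining selects whichever cells are dying at that moment. Their overlap can therefore depend on timing, and here it does. A 6 h pulse produces little immediate induction, yet 6 h of recovery reveals reporter in dying and surviving cells. Lengthening the pulse to 16 h leaves mainly survivors labeled, for reasons still unresolved. It follows that one negative snapshot cannot mean "never". Compare your schedule with a 6 h pulse plus 6 h of recovery, and run a time course if they disagree.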